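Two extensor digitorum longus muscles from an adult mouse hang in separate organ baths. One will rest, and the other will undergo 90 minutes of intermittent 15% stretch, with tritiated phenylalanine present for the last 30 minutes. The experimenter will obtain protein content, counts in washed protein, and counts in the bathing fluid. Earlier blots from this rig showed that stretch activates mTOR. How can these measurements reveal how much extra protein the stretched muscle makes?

Let S be the synthesis rate in nmol phenylalanine per mg protein per hour. Flooding with 2.7 mM phenylalanine brings the precursor pool close to the medium's specific activity, B, in cpm per nmol. After t hours, protein contains A = S × B × t cpm per mg. Therefore, S = A/(B × t), with t = 0.5 here.

The stretch effect is ΔS = S(stretched) − S(resting). It is tempting to assume that a shared medium cancels in this subtraction. That would hold if the medium merely shifted both rates equally, but it also governs whether stretch raises the rate. In Krebs-Henseleit, even with glucose and 1× MEM amino acids, ΔS can be indistinguishable from zero while mTOR signaling rises. Phosphorylation lies upstream of incorporation, so the blots cannot establish that ΔS will be positive.

No calculation recovers protein that was never made. Incubate and label both muscles in high-glucose DMEM (25 mM glucose), which supports both responses. Because this choice rests on one group's work, confirm a positive ΔS in a pilot before scaling up.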